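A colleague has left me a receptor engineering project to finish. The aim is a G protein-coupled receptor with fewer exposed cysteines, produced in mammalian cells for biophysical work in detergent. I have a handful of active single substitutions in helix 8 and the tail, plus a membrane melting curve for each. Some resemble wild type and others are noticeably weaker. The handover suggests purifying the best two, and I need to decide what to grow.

These substitutions sit where palmitate usually attaches, and every curve comes from a bilayer. Losing that lipid could look harmless now and ruin the purified protein, while a weak mutant might purify well. I can't tell how likely that is, so I'll purify them all alongside wild type in our final detergent, with matching additives. I'll heat them near 41 °C and choose by the fraction of background-corrected activity remaining over time. To identify the cysteine worth keeping, I'll search unreduced, unalkylated digests by tandem mass spectrometry for an extra 238.23 Da.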